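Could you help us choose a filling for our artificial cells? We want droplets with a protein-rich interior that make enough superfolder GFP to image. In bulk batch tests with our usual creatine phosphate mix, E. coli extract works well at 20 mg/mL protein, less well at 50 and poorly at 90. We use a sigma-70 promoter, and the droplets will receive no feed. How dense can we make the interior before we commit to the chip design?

Please do not set a ceiling from those tests yet. The more extract you use, the higher its optimal nucleoside triphosphate (NTP) concentration becomes, so your usual mix probably handicaps the densest filling.

Take the NTPs out of that mix. Call 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP one dose. In bulk, give all three extract levels one, two and three doses, with about 14 mM added magnesium. Two or three will probably suit 90 mg/mL, while 50 may want less than two. Explore up to six if the response has not leveled off. Do not be discouraged when extra NTPs suppress the 20 mg/mL tubes, as that is expected.

Next, adjust magnesium around the best dose, remembering what the extract brings in. Read GFP as a fluorescent SDS-PAGE band from unboiled samples beside purified standards, because dense extract glows by itself.

Choose the densest filling that then meets your imaging needs, expecting at best roughly your ordinary yield. This guidance comes from a narrow range of systems, so repeat it with your extract and confirm it in droplets alongside a no-DNA control.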